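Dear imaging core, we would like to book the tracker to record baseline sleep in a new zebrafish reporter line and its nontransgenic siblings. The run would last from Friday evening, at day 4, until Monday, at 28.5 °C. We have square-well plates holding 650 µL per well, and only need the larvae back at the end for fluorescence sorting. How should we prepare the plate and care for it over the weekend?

Thanks for the details. The thing to plan around is three warm days in well under a milliliter. Exposed volumes that small lose a noticeable share of their water, leaving the salts behind, and periodic refilling makes the concentration seesaw. Weekend visits would thus give your larvae repeated salt changes as well as interruptions. Activity reportedly holds up less well under that routine, probably owing to the salinity, and your baseline could overestimate sleep.

We recommend sealing the plate for the entire run. Users often fear for the oxygen supply, but experience with larvae at these ages shows no evident harm. On Friday, load one larva per well, add embryo medium to rim level, dry the rims, and lay optical qPCR film from one edge across, pressing around every well. Bring extra larvae, as some wells will catch bubbles that hinder tracking, and list those for exclusion. We will set thresholds through the film in light and darkness. Do not feed or refill. On Monday, inspect the larvae and exclude any further wells with bubbles or leaks.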